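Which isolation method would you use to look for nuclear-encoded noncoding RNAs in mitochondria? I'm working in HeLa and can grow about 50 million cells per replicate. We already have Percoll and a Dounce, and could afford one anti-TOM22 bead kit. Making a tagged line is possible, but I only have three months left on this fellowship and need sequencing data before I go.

I'd use the anti-TOM22 beads, followed by outer membrane disruption and RNase treatment. The beads give you mitochondria in about two hours, whereas a tagged line could consume half your remaining time. The digestion matters most, because cytosolic RNAs cling to mitochondria however you isolate them.

1. Dounce fresh cells on ice to about 80% breakage, saving some homogenate as input. Follow the kit, checking capacity before ordering, since a standard reaction takes about 10 million cells.
2. Make mitoplasts by swelling in 10 to 20 mM HEPES, pH 7.4, for 20 minutes on ice, then restore sucrose to 250 mM. If opening is poor, titrate digitonin from about 0.1 mg per mg protein.
3. Split into untreated, RNase, and RNase plus 1% Triton portions. Start with 10 µg/mL RNase A plus T1 for 20 minutes at room temperature. RNA surviving with detergent may be protected by protein or structure, so it doesn't count as imported.
4. Stop with TRIzol LS, add equal spike-ins, precipitate with GlycoBlue and treat with DNase.
5. Pilot by qPCR. Mitochondrial mRNAs should survive unless detergent is present, while GAPDH and 18S should fall sharply. On a proteinase K treated aliquot, losing TIM23 while retaining HSP60 confirms good mitoplasts.
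6. Sequence input and all three portions from three replicates. Choose a low-input method that handles short, structured RNAs, without poly(A) selection.
7. Map to both genomes together, discarding candidates in nuclear copies of mitochondrial DNA. Look for RNAs whose protection tracks the mitochondrial transcripts.

Percoll is the fallback if bead capacity or yield is limiting: spin crude mitochondria through 30% Percoll at 95,000 g for 30 minutes. If intermembrane space RNAs interest you too, include RNase-treated intact mitochondria, because mitoplasts lose them.

Book sequencing now and aim to submit by week five, which leaves room for one repeat.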